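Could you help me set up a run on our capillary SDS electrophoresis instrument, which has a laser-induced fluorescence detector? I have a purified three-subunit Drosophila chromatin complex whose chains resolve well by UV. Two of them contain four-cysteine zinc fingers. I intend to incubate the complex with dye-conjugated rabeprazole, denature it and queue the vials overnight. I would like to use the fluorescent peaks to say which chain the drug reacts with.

The most important change is to have N-ethylmaleimide (NEM) present before the probe arrives, and to label for only minutes. The drug binds as a disulfide, which surface cysteines and ligands freed from a disrupted finger can strip off or transfer. Your capillary would then faithfully report dye on the wrong chain, and no later quench could correct it. NEM caps those thiols, while coordinated cysteines mostly resist it and still react with the probe.

1. Thaw the sample on ice. Bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, containing no reducing or chelating agents.
2. Add 10 µL of freshly dissolved 40 mM NEM in the same buffer to 10 µL of sample. Hold it for 10 minutes at room temperature.
3. Pipette in 10 µL of 3 µM probe with no intervening cleanup, and time 2.5 minutes.
4. Immediately add non-reducing SDS sample buffer and run promptly. Stagger your reactions instead of queuing them overnight, and recheck migration times with NEM-treated complex.
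5. Try 0, 1, 10 and 50 mM NEM, then adopt the lowest level giving sharp, selective peaks. Support for this approach is limited and gel-based, so check the gain on your instrument.
6. Measure intact masses after NEM alone. Each chain should gain about 125 Da per non-coordinating cysteine. A clearly larger gain suggests that a finger is being alkylated, and a readily alkylated finger rules out pretreatment.
7. Confirm that fluorescence disappears with the non-activatable thioether probe, with reduction after labelling, and with 2.5 mM EDTA plus 1% SDS. Follow up with several single-ligand mutants, because losing one ligand may leave labelling intact.

Use the peaks to identify the reacting chain. This much NEM can destroy some fingers, so their areas will not give you occupancy.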